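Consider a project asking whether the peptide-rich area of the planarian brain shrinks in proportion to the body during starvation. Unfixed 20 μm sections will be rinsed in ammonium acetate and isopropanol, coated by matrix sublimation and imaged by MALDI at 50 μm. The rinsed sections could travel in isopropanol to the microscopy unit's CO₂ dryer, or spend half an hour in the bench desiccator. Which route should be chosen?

Matrix droplets spreading the peptides would be the usual concern in an area measurement, but sublimation deposits no droplets. The routes differ in whether a boundary between liquid and gas passes through a weak specimen. Such a boundary loads the walls of every pore it enters, and giving it more time does not lighten the load.

In the desiccator, that boundary moves through unfixed tissue, and is the probable cause of the cracks that result. A nitrogen stream also produces them. Even at 50 μm, cracks remove pixels from the brain and distort the body outline, so preparation damage could pass for a change in proportion.

Choose the CO₂ dryer, because a supercritical fluid can be removed without forming that boundary. Sections taken into it directly from isopropanol crack much less and retain detectable, localized neuropeptides. Load them under about 10 ml of isopropanol, never letting them dry, and fill slowly with liquid CO₂. Purge for 4 min and hold above 1200 psi and 31 °C for another 4 min. Keep the chamber warm while bleeding slowly to 550 psi, and then vent.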